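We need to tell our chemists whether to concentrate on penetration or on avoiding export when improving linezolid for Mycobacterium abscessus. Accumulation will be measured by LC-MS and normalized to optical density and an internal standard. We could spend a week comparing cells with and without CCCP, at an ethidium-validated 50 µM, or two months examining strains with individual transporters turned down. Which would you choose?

Unequal amounts of cells would be the common objection to either route, but your normalization allows for that. What separates them is that the quick one borrows its credibility from a different compound. Whenever a test is certified on a substitute, it may miss the same process acting on the real thing, and the rival explanation gets undeserved credit.

Your substitute is ethidium. In this bacterium, 50 µM CCCP can raise it while linezolid stays level, yet depleting an MmpL transporter, whose family runs on protons, does raise linezolid. The reason hasn't been worked out. After a week you could be telling the chemists that export is irrelevant, or must depend on ATP, and neither would follow.

Take the two months. Choose candidates across families, ideally from a transposon screen under partial linezolid inhibition, and deplete them for 18–24 hours. Include a non-targeting guide and related transporters that weren't hits. Then fix half of each culture in 4% paraformaldehyde for an hour, and calculate the depleted-to-undepleted accumulation ratio separately for each half. An elevated ratio in live cells alone suggests export. Elevation in both suggests a permeability defect, without excluding additional export. Before briefing the chemists, restore a guide-resistant gene with its operon partner, and check that it lowers accumulation where an inactive mutant, expressed at a similar level, does not.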